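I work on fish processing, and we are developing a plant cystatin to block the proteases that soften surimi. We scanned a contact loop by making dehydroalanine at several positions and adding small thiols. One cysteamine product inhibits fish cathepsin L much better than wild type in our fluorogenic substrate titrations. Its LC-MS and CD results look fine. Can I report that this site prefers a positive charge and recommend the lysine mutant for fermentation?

Titrations like yours come from a mixture of proteins. Elimination to dehydroalanine removes the residue's handedness, and the subsequent addition creates both D and L products. They share one mass, and CD can easily miss a local difference. Your curve reports their combined activity.

Fermentation would give you pure L-lysine at that site. If inhibition depends on the D product, or on a loop arrangement acquired during modification, copying the charge will not recover it. Work on the assumption that the mutant loses the advantage, with no promise of wild-type potency. Both explanations remain hypotheses, and the slender evidence comes from antibody work, so here is how to find out for cystatin.

First, and most importantly, express the lysine mutant and send half through your complete chemical procedure. Titrate both halves beside wild type and the adduct, using the same enzyme and substrate stocks. The treated half tells you whether the handling is responsible.

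Second, compare cysteamine adducts at neighboring positions. Improvement across them would point toward a nonspecific charge effect. Also verify that the reagents leave wild type's mass unchanged, particularly if it contains disulfides.

Third, compare inhibition kinetics. Recommend the mutant only if it reproduces both the concentration dependence and the mode of inhibition.

Until then, cost the project around modifying the cysteine precursor. A small-scale starting point is 75–100 μM reduced, desalted protein with 500 equivalents of 2,5-dibromohexanediamide at pH 8 and 37°C for five hours, followed by 500–1,000 equivalents of cysteamine for roughly an hour. Let LC-MS set the timing, and titrate each scaled batch in case the epimer ratio has moved.

For further improvement, try related thiols such as dimethylated cysteamine. To explore the cause, you could make the L-only adduct from the precursor with 2-bromoethylamine. For now, report the gain as a property of the chemically modified cystatin.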